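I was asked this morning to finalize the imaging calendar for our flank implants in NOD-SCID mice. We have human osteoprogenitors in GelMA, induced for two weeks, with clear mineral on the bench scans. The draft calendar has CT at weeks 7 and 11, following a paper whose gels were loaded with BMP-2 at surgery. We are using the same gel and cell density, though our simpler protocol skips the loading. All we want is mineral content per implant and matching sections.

The omitted BMP-2 is what matters here. That calendar suits implants induced to form lasting bone. Ours may lose their mineral by about week 5, however good the bench scans look, so both dates could be blank. I will switch to CT at weeks 1, 2 and 3, taking tissue by week 3. Keeping the late dates would mean restoring BMP-2 at surgery. Since this window is not well established, I want a small pilot scanned weekly through week 5, tracking each implant's mineral content against its starting value.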